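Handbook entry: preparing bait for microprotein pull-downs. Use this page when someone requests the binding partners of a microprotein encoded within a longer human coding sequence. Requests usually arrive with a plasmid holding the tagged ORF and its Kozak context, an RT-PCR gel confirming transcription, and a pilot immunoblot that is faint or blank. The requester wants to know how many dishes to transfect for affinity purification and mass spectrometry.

A blank blot with ample mRNA can arise when scanning ribosomes miss the bait's start codon. Trimming an internal ORF to its Kozak context can remove upstream sequence that promotes initiation, and extra dishes then add mostly background. Settle expression before choosing a scale.

1. Clone the complete native leader ahead of the bait, because its benefit can exceed the cost of its upstream AUGs.
2. Make a copy with those AUGs mutated, because they still divert ribosomes. Keep the 3′ sequences constant so that only the leaders differ.
3. Compare both with the submitted plasmid, measuring protein and mRNA. Support for this effect is limited, and many ORFs need no help.
4. Use the cells and delivery route planned for the pull-down. An advantage with plasmids can dwindle with mRNA delivery and invert in extracts.
5. Mutate the bait's start codon in the best construct. The band should vanish, confirming what you will purify.
6. Divide the bait required by that construct's recovered yield per dish to obtain the number of dishes.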